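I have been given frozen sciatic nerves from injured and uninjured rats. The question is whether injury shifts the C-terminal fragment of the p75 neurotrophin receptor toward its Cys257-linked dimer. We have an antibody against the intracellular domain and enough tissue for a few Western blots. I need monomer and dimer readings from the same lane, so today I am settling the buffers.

My instinct is to leave out reductant, but this fragment can then smear and lose monomer signal, probably by aggregating. That could exaggerate dimerization. I will put 1% β-mercaptoethanol in the SDS sample buffer instead of the standard 5%, because the transmembrane-linked dimer survives enough reductant to clear the smear. Every nerve sample gets identical heating and time in buffer.

That concentration rests on one laboratory's experience, so I will first run one lysate at 0%, 1% and 5%, separated by empty lanes, looking for distinct monomer with the dimer preserved.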